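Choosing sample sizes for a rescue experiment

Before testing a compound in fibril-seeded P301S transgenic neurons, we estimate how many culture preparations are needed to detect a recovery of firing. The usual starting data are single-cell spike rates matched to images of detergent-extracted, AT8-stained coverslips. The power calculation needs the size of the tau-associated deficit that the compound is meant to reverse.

1. Compare inclusion-negative neighbours' firing with unseeded P301S cultures. Extraction can mask widespread seed-induced staining, and impaired controls understate the deficit.
2. Pilot unextracted AT8 on seeded and unseeded coverslips, because experience varies among labs.
3. If they separate, classify without extraction and score early pathology separately to keep it out of the controls. If both are bright, use MC1, pFTAA or extraction without that class, since AT8 cannot define it.
4. Calculate sample size last, using verified neighbours or unseeded cultures as the reference, because halving the deficit roughly quadruples the requirement.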